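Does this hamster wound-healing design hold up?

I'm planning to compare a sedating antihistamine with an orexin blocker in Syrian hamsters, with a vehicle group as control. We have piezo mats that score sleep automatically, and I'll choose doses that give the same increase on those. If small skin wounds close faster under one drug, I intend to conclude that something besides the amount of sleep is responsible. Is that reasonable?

Best answer: Only if you verify the amount of sleep independently. The mats classify movement and breathing, and their error need not be the same under both drugs. In amyloid-model mice, they overcount sleep more with high-dose doxepin than with lemborexant. You can't assume that carries over to hamsters or another antihistamine, but if it does, your faster healers might simply be sleeping longer.

Put EEG/EMG implants in a subset and let them recover. Record on the mats for 3 days per treatment, including vehicle, at your intended doses and time of day. Balance the sequence and let each drug clear, taking 3 days as an initial washout.

Hand-score 10-second epochs into wake, NREM and REM, and tabulate by hour and lighting phase. Mat sleep minus EEG sleep shows each animal's error under each treatment.

What counts most is whether the confidence interval rules out an EEG sleep difference between drugs that is sizable next to the increase over vehicle. If it does, go ahead. If not, try retuning doses and rechecking for a clear gap, or add hamsters for a noisy estimate. If implants aren't feasible, report the healing result and leave sleep amount open as its cause.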